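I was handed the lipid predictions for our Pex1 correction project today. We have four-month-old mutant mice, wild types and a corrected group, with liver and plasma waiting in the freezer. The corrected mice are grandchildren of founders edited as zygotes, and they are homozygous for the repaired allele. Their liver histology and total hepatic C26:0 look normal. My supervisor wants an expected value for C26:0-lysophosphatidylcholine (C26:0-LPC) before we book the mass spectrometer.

C26:0-LPC builds up when cells with faulty peroxisomes fail to shorten very-long-chain fatty acids and some of the excess enters phospholipids. It is a small pool with its own supply and removal. After correction aimed only at the liver, it can stay at untreated levels for months, even in a liver whose total C26:0 has recovered. Remodeling, clearance or supply from uncorrected tissues might be responsible.

Does that concern apply to my animals? They inherited two repaired alleles, so every tissue has had working peroxisomes throughout life. There are no mutant cells to supply the lipid, and there was no period of disease in which it could accumulate.

I will therefore make the ordinary prediction of wild-type C26:0-LPC in both liver and plasma. I will run the three groups together and calculate (mutant − corrected) / (mutant − wild type) with a confidence interval, expecting a value near one. If a corrected mouse reads high, I will check the sample's identity and repeat its genotyping.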